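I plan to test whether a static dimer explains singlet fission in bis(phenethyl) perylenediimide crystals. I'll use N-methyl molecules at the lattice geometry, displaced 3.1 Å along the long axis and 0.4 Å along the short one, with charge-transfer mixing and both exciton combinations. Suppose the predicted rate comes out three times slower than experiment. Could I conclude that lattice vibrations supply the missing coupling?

You would be assigning a shortfall to one omission when the model has another: it lacks some of the atoms where the molecules meet. Whatever those atoms contribute gets credited to the effect you hoped to find. Accurate excitation energies would not expose this, since a substituent can be irrelevant to them and still affect an intermolecular matrix element.

At your displacement, the phenethyl linker brings hydrogens near the carbons carrying the partner's active orbitals, and methyl stops short of them. Probably for this reason, restoring the chain can change the coupling up to about twofold with the cores motionless. Rate scales with coupling squared, so a factor of only 1.7 would cover your whole deficit. The change can be downward in other packings, but for phenethyl at your displacement you should expect an increase.

So that result would not establish a role for vibrations. First rebuild the dimer with at least ethyl on each nitrogen, following the linker's crystal orientation and leaving the cores in place. Compare its coupling with that of the full phenethyl dimer at a level you can afford, and keep more of the chain if they disagree. Comparing methyl with hydrogen won't serve, as both lack the contact. Then recalculate the rate with the validated cap, and see whether any shortfall remains.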